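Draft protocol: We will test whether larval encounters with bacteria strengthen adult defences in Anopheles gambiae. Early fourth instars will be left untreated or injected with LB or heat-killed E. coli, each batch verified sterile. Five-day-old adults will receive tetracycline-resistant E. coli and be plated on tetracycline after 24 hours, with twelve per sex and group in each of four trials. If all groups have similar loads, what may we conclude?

Comments: The usual objection is that surviving larval bacteria could swell the adult counts and hide a benefit, but a verified sterile inoculum rules that out.

Consider instead what else is removed when a treatment is designed to leave nothing behind. Its continued presence may be the very thing that sustains the effect, so eliminating a complication can also eliminate the phenomenon.

Killing these bacteria prevents carryover, and probably also ends stimulation before the adult challenge. Similar loads would show that this preparation fails at this dose. Extending that to larval infection would miss a real effect: heat-killed E. coli offers virtually no protection, whereas live E. coli or undegradable particles lower adult loads by about 60–80%. Since the role of persistence is still an inference, build a test of it into the revision.

1. Make live, tetracycline-sensitive E. coli the main treatment. Inject about 34,000 colony-forming units in 69 nL, and plate every inoculum.
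2. Keep the three existing groups, and add 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.
3. Retain tetracycline plating, which excludes the larval strain.
4. Reserve unchallenged adults for permissive plating and hemocyte counts. If bacteria remain or hemocytes are already raised, report transstadial immune activation, because strict priming requires a return to rest.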